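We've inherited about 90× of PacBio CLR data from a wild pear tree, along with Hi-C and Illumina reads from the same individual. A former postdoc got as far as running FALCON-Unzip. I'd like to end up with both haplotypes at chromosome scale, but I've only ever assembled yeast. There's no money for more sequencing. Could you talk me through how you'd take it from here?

I'd build one chromosome-scale reference, use it to sort the reads by haplotype, and assemble each set separately. Your data are enough, but allow a couple of months and a cluster.

First, run GenomeScope on the Illumina reads to check ploidy and size, expecting roughly 500 to 600 Mb. Find the raw subread BAMs and polish with Arrow if that wasn't done. Run purge_dups on the Unzip primaries, checking its cutoffs by eye. Pear has an ancient genome duplication, so some duplicated BUSCOs belong there. Scaffold with YaHS and curate in Juicebox to 17 chromosomes.

Next, call heterozygous SNPs from the Illumina reads and phase them with HapCUT2, using CLR and Hi-C together. Split the long reads with WhatsHap haplotag and split, giving untagged reads to both sets. Assemble each, at about 45×, with Flye or Canu.

Polish each with its own reads using Arrow, then fix remaining indels with Illumina, filtering edits through Merfin to avoid overwriting alleles. Order contigs against your reference with RagTag and check both against Hi-C, since real inversions can get hidden. Use Merqury and BUSCO after every stage to catch losses.

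If time is short, FALCON-Phase on the Unzip output, run again after scaffolding, is quicker, but leaves more phase errors and keeps collapsed regions collapsed. It also trims haplotigs to their aligned span, which can discard haplotype-specific ends. If k-mer completeness of both phases together falls well below the input's, edit its placement script to keep each haplotig from zero to its full length, and rerun.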